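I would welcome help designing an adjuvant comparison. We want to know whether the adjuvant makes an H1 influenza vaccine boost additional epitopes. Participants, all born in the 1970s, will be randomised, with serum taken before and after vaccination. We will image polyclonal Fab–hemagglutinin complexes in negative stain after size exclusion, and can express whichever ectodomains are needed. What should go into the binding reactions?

Most people would worry about unequal prior immunity between the arms, but randomisation guards against that.

I am more concerned that the things you count must stay together through a purification. Weakly attached components tend to drop out, and the remainder gives no sign that they existed. For instance, bacterial formate hydrogenlyase purified in oxygen-free gas containing hydrogen has excellent hydrogenase activity but has shed a loose subunit, possibly because hydrogen loosens it further.

Your participants carry memory of old H1 strains. A vaccine can rouse those cells through many weak contacts, whereas each resulting Fab has just one, and probably falls off during chromatography. If the adjuvant recruits mainly such cells, using only the vaccine antigen would understate its effect.

Recalled Fabs that are invisible on the vaccine strain can be mapped on one resembling the strain that primed them. Evidence for this is limited, so begin with several donors from each arm. Express the vaccine H1, a seasonal H1 from 1977–1986 and another from about 1999. Give each bleed its own reaction with each antigen, using about 500 µg of digest and 10 µg of trimer for 16–20 hours. Retain older antigens that add sites, and compare the arms on all sites that rise above their matching baseline.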